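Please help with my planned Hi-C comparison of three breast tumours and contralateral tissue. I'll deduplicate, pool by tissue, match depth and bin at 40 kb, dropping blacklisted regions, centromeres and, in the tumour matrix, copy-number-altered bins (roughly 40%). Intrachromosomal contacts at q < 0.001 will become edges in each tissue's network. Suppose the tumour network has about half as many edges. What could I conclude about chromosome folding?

Suppose the conclusion that tumours lose half their contacts proved wrong, despite clean deduplication, matched depth and a strict threshold. None of those checks establishes that both networks had the same opportunity to contain an edge. Working backwards leads to the copy-number filter, which removes 40% of bins from the tumour alone.

An edge needs both ends to survive. If the removed bins were scattered, about 0.6 × 0.6, or 36%, of candidate pairs would remain. Copy-number changes usually form long blocks and most significant contacts are short-range, so survival would lie nearer 60%. Identical folding would thus leave roughly 36–60% of the edges, which brackets the supposed result. This effect is built into the design and is large enough to explain the whole difference. Matching depth cannot restore missing loci, and masking also changes the fitted background and multiple-testing correction.

The halved count therefore supports no conclusion about folding. Apply the same combined mask to both tissues, match depth within the retained regions, then renormalize and call edges again over identical bin pairs. Most of the gap will probably close. Any remaining difference should be checked in unthresholded contact frequencies for each patient, and would apply only to the copy-number-neutral genome.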